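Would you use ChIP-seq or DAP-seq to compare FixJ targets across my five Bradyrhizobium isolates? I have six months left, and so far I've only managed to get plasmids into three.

I'd use DAP-seq for all five. It needs only genomic DNA and purified protein, so the two difficult isolates stop being a bottleneck, which matters with six months and such slow growers.

The main catch is that FixJ needs activating. Express tagged protein in E. coli and phosphorylate it just before binding, starting with 20 to 50 mM acetyl phosphate plus magnesium for about an hour at 30 °C. Confirm enrichment of the fixK2 promoter by qPCR before sequencing. If the five FixJ proteins are nearly identical, especially in the DNA binding domain, one preparation will do. Otherwise, purify each variant.

Use roughly 200 bp libraries, three replicates, and input and tag-only controls, keeping protein concentration constant. You'll need an assembly for each isolate, so order any missing ones now.

DAP-seq shows where FixJ can bind, so validate a handful of shared and variable targets by low oxygen RT-qPCR in all five and ChIP-qPCR in one or two transformable isolates. Aim to have the pilot done by week six and sequencing by month three.

ChIP-seq is better if occupancy in cells is the central question and you already have a good FixJ antibody, which avoids plasmids altogether. If the DAP pilot fails, fall back on tagged ChIP-seq in your three workable isolates. With either ChIP route, phosphorylation differences could hide sites in any isolate, even at equal FixJ levels. This varies between regulators, so check phosphorylation on a Phos-tag gel and compare enrichment site by site. If the tagged copy is inducible, run each isolate at a low and a high dose.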